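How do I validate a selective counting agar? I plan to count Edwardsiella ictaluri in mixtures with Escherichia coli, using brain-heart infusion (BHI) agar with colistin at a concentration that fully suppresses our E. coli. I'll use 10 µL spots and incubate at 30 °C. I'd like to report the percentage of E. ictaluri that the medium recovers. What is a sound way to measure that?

Best answer: People usually fret about the competitor breaking through, but your colistin concentration covers that.

Think about the denominator. Recovery is a ratio between two media, and a defect common to both can vanish from it. If their shared base harms cells that are too sparse to protect one another, both lose colonies and still agree.

The tempting reference is BHI without colistin. Yet E. ictaluri can grow patchily on plain BHI itself, probably because isolated cells can't cope with peroxide in the agar. You could report nearly complete recovery while both media miss live cells.

Bovine liver catalase at 100 U/mL gets you separate colonies again, so put it in both. Cool the autoclaved agar to 45–50 °C, mix in fresh, filter-sterilized enzyme, split the batch, and add colistin to half. Spot dilutions of at least three pure cultures on each, and read once the counts have stabilized, rechecking at 48 hours. Report the colistin-plus-catalase count as a percentage of the catalase-only count, and keep the enzyme in your working plates.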